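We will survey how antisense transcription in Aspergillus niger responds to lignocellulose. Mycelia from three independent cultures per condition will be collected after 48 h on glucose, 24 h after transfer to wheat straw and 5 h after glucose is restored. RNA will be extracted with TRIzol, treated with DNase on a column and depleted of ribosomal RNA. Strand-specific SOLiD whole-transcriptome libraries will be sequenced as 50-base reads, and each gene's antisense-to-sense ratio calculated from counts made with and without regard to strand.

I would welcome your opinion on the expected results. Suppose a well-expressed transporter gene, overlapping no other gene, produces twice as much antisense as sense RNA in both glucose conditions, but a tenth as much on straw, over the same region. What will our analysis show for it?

The key detail is that the libraries preserve strand, since an unstranded count alone would merge the two transcripts. Here, subtracting sense counts from the strand-blind total recovers the antisense reads, and no overlapping gene confuses their assignment. Both RNAs cover the same region, so length cancels, as does sequencing depth. Slight strand leakage or residual DNA would nudge the ratios towards one, but ligation-based SOLiD libraries, DNase treatment and good expression should keep that effect far below a twentyfold change.

Your analysis should show antisense-to-sense ratios of about 2 on glucose, 0.1 on straw and 2 after glucose is restored, a clear and reversible switch in the dominant strand.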